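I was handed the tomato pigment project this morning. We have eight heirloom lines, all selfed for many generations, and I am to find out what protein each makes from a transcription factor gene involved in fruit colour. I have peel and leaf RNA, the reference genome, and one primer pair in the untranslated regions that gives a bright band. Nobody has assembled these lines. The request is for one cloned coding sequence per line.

What catches my eye is that every sequence would come through the same forward primer, in lines whose upstream DNA nobody has seen. Selfing makes them homozygous, but a homozygote can still carry two first exons that splice onto the same downstream exons. If their 5′ untranslated regions (UTRs) differ, the easier template could supply most of my clones while being the scarcer message. The band would still be bright, and a repeat PCR would repeat the distortion.

So I need a second forward primer before I start. I will search the reference for extra exon copies, going many kilobases upstream and remembering that copies identical there may differ in my heirlooms. Then I will choose two non-overlapping 5′ UTR sites, one beside the start codon and one farther out. Each primer gets its own tube with the common 3′ UTR primer, for all eight lines, however well the first performs.

Peel and leaf stay separate, since copies may be expressed differently. I will clone every product size and begin with about twelve clones per reaction, keeping separate tallies. For a 95% chance of seeing a form at amplicon frequency f, I need ln(0.05)/ln(1−f) clones, which is 29 at 10%. That only buys detection, and the proportions stay biased.

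I will sort by UTR and coding sequence together, and seek each singleton among the other primer's clones before blaming the polymerase. If both primers support one sequence and nothing else recurs except splice variants, I will accept it, knowing that both could miss a divergent copy. Otherwise I will sequence the genomic locus with its upstream region, assign each transcript to a copy or allele, and report all confirmed forms.

Should we need the predominant form, I will use 5′ RACE from a shared exon. Copy-specific genomic PCR will show which lines carry each copy, with absences confirmed by sequencing. Any suspected loss of function will need complementation.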